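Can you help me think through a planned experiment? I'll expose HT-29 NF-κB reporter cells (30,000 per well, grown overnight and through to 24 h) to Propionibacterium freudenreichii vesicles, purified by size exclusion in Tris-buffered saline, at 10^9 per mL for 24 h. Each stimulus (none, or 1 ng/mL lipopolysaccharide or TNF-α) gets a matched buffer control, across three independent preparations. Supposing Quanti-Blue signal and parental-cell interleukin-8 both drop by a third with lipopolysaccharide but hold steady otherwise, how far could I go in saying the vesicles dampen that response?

Quanti-Blue measures secreted alkaline phosphatase driven by NF-κB, while interleukin-8 from parental cells gives an independent, endogenous readout. Both would fall if the vesicles simply harmed the cells, but then the TNF-α responses should fall too. Their holding steady argues against toxicity, assay interference and general suppression of secretion, and the matched controls account for the buffer.

You could therefore say that, at this dose, the vesicle preparations dampen lipopolysaccharide-induced NF-κB activation and interleukin-8 release in HT-29 cells by about a third, without affecting basal or TNF-α responses. That selectivity points to a step before the two pathways converge, anywhere from lipopolysaccharide availability to TLR4 signalling.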